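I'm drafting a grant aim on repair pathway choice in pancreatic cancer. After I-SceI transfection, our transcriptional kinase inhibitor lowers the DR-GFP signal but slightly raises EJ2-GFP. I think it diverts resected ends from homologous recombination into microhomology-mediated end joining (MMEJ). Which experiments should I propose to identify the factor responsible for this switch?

Green cells in these assays come from repair of I-SceI cuts plus anything that produces fluorescence without the enzyme. If your inhibitor increases the second source, EJ2-GFP can rise even while MMEJ falls. Establish that the switch exists before building an aim around it.

Expose both lines to inhibitor and vehicle, with and without I-SceI, on your original dosing schedule. Drug-induced background is only thinly documented, and if you find none, pathway competition is worth pursuing.

An appreciable increase without nuclease means you need another measurement, since subtraction assumes an additivity that may not hold. After a two-hour pretreatment, introduce pre-cut, non-replicating reporter plasmids and a transfection marker. Give parallel wells intact reporters under each treatment to account for expression changes, a real concern with your compound. At 24 hours, measure fluorescence and verify that the cell cycle has not shifted. Multiply positive cell count by mean intensity, and divide the reporter's product by the marker's to obtain F. Percent repair equals 100 × F(cut)/F(intact).

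Should both pathways drop, reframe the aim around possible dual inhibition, acknowledging that briefly treated plasmids cannot settle what happens in chromosomes.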